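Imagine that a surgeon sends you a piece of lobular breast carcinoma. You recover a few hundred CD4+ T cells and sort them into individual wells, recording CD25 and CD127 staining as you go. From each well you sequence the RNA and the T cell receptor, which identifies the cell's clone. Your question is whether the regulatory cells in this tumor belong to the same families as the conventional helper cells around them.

Your answer depends above all on where you put cells positive for both markers. Experience with blood says that they are conventional. But in a breast tumor they can look like activated Tregs, and they can carry many Treg clones. Call them conventional, and a family made entirely of Treg-like cells appears to span two lineages. Throw them away, and you lose a possible intermediate.

So make three groups: CD25-negative, whatever their CD127; CD25-positive, CD127-low; and double-positive. Treat the third as Treg-like for now.

We have only a little evidence for that expectation, so test it against the other two groups from your tumor. You are looking for FOXP3, IL2RA, CTLA4, TIGIT and ENTPD1. You also expect the tumor Treg genes CCR8, LAYN, MAGEH1 and IL1R2, and the activation genes TNFRSF4, TNFRSF9 and TNFRSF18. These should set the cells apart from conventional cells, though not necessarily from Tregs. IL7R should be lowered but still there. What would change your mind? High CD40LG, TCF7 and ANXA1 with no Treg program would. Notice that bulk RNA couldn't tell you whether you had a mixture or an intermediate.

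Question your Treg gate too. Cells there with scant FOXP3 and plenty of CXCL13, PDCD1 and IFNG have an uncertain identity.

Now count, one patient at a time. For each of the three pairs, multiply each clone's two frequencies, add the products, and double the total. Divide by the sum of all squared frequencies in both groups. That is Morisita–Horn similarity. Report the clones in all three groups, and the proportion of Tregs with relatives in each other group. Pool only to test sensitivity.

Finally, check measured sort purity, since 1–3% contamination can scatter a dominant clone into another group. None of this proves suppression or tells you which cell became which, and in another cancer you must verify the pattern afresh.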